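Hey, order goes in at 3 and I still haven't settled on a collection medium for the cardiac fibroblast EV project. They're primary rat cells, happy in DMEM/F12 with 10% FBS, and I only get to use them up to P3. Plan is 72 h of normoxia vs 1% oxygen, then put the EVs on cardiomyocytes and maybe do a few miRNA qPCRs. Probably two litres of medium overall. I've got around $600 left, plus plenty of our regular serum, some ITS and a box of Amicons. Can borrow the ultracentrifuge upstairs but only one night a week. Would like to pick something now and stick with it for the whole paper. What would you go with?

Go with serum-free DMEM/F12 plus your ITS. Fibroblasts generally tolerate it, and even depleted FBS carries miRNAs that your qPCRs often can't distinguish from rat ones. It also saves your ultracentrifuge night for isolation.

Order three litres of DMEM/F12, 0.22 µm PES filters, low-binding tubes and a cel-miR-39 spike-in if you lack one. Keep the rest for qPCR assays. The main uncertainty is survival for 72 h without serum at 1% oxygen, so I'd run it this way.

1. Pilot a few spare wells at both oxygen levels, looking for about 90% viability or better and little detachment. Count floaters too, since debris from dying cells could pass for a hypoxia effect.
2. Expand in 10% FBS and always collect at the same passage. At about 80% confluence, rinse twice with PBS and add 18 to 20 mL per T175 with 1× ITS. Equilibrate the hypoxic medium overnight beforehand.
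3. At harvest, count the cells, spin at 300 g for 10 minutes and 2,000 g for 20, then filter.
4. Concentrate in the Amicons, ideally 100 kDa, then pellet at 100,000 g for 90 minutes and wash once. Time harvests for the day of your slot or the day before.
5. Process unconditioned medium identically for both the qPCRs and the cardiomyocytes. This matters because carried-over insulin can itself protect cardiomyocytes.

If the pilot looks poor, add 1 to 2% homemade depleted FBS to both arms. Don't make it in the Amicons, which strip much of the protein and growth factor activity you're adding serum for. Spin medium containing 20% FBS at 100,000 g for 18 hours, take the upper portion and sterile filter it. Two litres at 2% needs only 200 mL of that, so one or two nights covers the whole project and today's order stays the same. Commercial depleted FBS is only worth the money if you can't spare those nights.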